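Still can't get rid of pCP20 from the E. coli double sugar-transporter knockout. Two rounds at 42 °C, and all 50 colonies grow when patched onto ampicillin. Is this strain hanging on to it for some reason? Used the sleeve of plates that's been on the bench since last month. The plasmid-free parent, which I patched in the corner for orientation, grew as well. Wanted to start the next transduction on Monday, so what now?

Your ampicillin plates have almost certainly gone off. The plasmid-free parent shouldn't grow on them, and a month on the bench is long enough for ampicillin to lose much of its activity. The patches therefore tell you nothing about pCP20, and after two rounds at 42 °C most of those colonies are probably already cured.

Pour fresh LB plates with 100 µg/mL ampicillin or carbenicillin, using a fresh stock added once the agar has cooled to about 55 °C. pCP20 also confers chloramphenicol resistance, so good plates at 15 to 25 µg/mL would do today, provided no cat cassette remains in the chromosome. Repatch 10 to 12 colonies lightly onto the selective plate, then kanamycin if that was the cassette you flipped out, and plain LB last. Include the parent as a negative control and a known pCP20 carrier as a positive. Incubate at 30 °C so that any remaining plasmid can replicate and show itself.

By the next day, you should have clones that grow only on LB. Check both loci by PCR with flanking primers, since FLP can occasionally recombine between scars, and freeze two good isolates. Start an overnight on Sunday and you're set for Monday. It is worth having this result first, because leftover FLP could excise the cassette you're about to bring in.

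If the parent still grows on fresh plates, restreak it from the freezer and test another known sensitive strain, which will separate a bad antibiotic stock from a contaminated or already resistant parent. If the controls behave and your clones really are all resistant, dilute one a thousandfold into prewarmed LB without antibiotic, grow for about six hours at 42 to 43 °C, streak for singles at that temperature and retest. Check the incubator with a thermometer in that case.

Throw out the old sleeve, and keep the new plates at 4 °C for no more than about a month.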